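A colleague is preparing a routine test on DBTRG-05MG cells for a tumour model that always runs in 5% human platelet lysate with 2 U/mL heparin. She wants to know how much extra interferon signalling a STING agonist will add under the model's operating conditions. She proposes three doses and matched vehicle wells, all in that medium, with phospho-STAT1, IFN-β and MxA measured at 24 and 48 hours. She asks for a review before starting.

The point to examine is what the vehicle wells are meant to represent. In DBTRG-05MG, UltraGRO platelet lysate with heparin raises STAT1, STAT2 and IRF3 phosphorylation without any drug. That causes trouble when an experimenter treats such wells as resting cells and claims that a compound induces interferon from rest. An assay with that aim should be moved to 10% fetal bovine serum.

Her aim is to learn what the agonist adds to a model that always contains lysate and heparin. Any activation from the medium is part of the model's starting state, and matched vehicle wells capture exactly that state. If the medium dampens or amplifies the drug's effect, it will do so in the model too. Moving to serum would measure a response under conditions she will not use.

The plan can proceed in the ordinary way.

1. Seed all wells from one culture at the model's normal density, using the same lysate lot and heparin concentration, so that the arms start alike.

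2. Set up each dose and the vehicle in triplicate for both harvests. Keep the solvent concentration equal in all wells, and change medium on the same schedule.

3. Include interferon-treated wells as a positive control, so that a flat result with the agonist can be interpreted.

4. Normalise phospho-STAT1 to a loading control, keeping the bands within the linear range. Normalise IFN-β and MxA to a stable reference gene.

5. At each time point, divide the treated value by the mean of the matched vehicle wells. Repeat on independent cultures to estimate the variation.

6. Report the result as the increase over vehicle in 5% platelet lysate with 2 U/mL heparin, which is the quantity she set out to measure.

The design is approved as proposed. She should keep the lysate medium and use its vehicle wells as her reference.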